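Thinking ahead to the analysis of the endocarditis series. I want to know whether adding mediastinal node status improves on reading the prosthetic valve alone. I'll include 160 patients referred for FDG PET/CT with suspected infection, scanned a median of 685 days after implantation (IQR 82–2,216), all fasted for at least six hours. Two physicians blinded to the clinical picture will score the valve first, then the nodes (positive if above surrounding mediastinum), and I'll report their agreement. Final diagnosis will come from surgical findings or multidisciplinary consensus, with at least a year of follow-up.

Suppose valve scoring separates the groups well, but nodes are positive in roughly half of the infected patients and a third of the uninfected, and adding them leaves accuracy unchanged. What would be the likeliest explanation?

I'd start with how much information those nodes carry. Positivity of one half against one third gives likelihood ratios of about 1.5 for a positive result and 0.75 for a negative one. Those would rarely overturn a good valve reading.

If that conclusion were wrong despite blinding and good agreement, what would I have missed? Sterile inflammation after implantation could light up nodes and hide a useful signal. But the median scan is nearly two years after surgery, and only a quarter fall within 82 days, when reactive nodes are most plausible. If half of those early uninfected patients were positive, the later ones would still be about 28% positive, assuming similar timing in both groups. Surgery would dominate only if nearly all early patients were positive, so I see it as a partial contributor.

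I'd also wonder whether the consensus diagnosis draws on the PET valve appearance, flattering the valve score. That could narrow the room for improvement, but surgical findings and a year of follow-up limit it, and it wouldn't readily explain so many positive nodes in uninfected patients.

My likeliest explanation is that mediastinal node uptake is simply too nonspecific and insensitive to add to the valve. Merely exceeding mediastinal background is a low threshold, readily met with lung infection, smoking, heart failure or granulomatous disease, while an intravascular infection often provokes no nodal response. The true positives probably occur mostly where the valve is already positive. I'd report no added value under this definition, with a secondary analysis excluding scans in the first three months, which I'd expect to leave the conclusion intact.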